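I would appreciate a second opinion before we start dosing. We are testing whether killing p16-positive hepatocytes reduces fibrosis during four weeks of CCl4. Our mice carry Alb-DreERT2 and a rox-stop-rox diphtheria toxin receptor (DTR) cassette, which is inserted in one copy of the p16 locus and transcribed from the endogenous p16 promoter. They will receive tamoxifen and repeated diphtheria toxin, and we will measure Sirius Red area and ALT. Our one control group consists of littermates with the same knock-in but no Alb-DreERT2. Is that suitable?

Yes, that control suits your design.

Omitting the tissue driver can mislead when DTR sits behind two stops under a widely active promoter. There, the tissue driver leaves an entire lineage protected by one possibly leaky cassette, and weeks of toxin may cause fibrosis without the second recombinase. Although the evidence is limited, that design favors a control carrying the broad driver and DTR, given tamoxifen and toxin.

Your receptor, however, is transcribed from the p16 promoter itself. Once Dre acts, there is no second stop holding back an active promoter throughout the lineage. Hepatocytes make receptor when they express p16, and those are the cells you intend to kill. Mice with the broad driver and DTR are already your experimental group, so go ahead as planned.

1. Use littermates that are all heterozygous for the knock-in, with or without Alb-DreERT2. This matches any effect of altering p16, which could influence fibrosis.
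2. Balance the groups for sex and age, mix genotypes within cages, and set group sizes from the variability of your collagen assay and the smallest effect you care about.
3. Give every mouse identical tamoxifen, toxin and CCl4 schedules, so that the treatments' own effects are shared.
4. Confirm depletion by counting p16-positive hepatocytes in both groups with a validated assay and a hepatocyte marker. Without this, an unchanged fibrosis score would be hard to interpret.
5. Collect blood and the same liver lobes at a fixed interval after the last CCl4 dose. Measure ALT, and score Sirius Red overall and by zone while blinded to genotype.
6. Compare the groups with each mouse as one observation. Report the difference with its confidence interval, and note that only the experimental mice carry DreERT2.

If the target cells are depleted and collagen falls, you can take that as support for their contribution to fibrosis.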